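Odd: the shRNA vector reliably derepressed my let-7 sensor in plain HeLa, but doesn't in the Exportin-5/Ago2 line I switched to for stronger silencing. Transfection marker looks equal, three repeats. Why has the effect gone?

Your shRNA probably derepressed the sensor by competing with let-7 for Exportin-5 and Ago2. Both are known bottlenecks, so supplying more would remove that competition. The possibilities, likeliest first, are these:

1. The pathway now has spare capacity. Titrate the shRNA vector over about a tenfold range in both lines at constant total DNA. Derepression returning only at higher doses supports this, although you may never reach saturation.
2. The sensor has little repression left to lose. A clonal line may have less let-7, so compare the sensor with a seed-mutant version in both lines without shRNA. If the gap has collapsed, use less sensor or another clone.
3. The shRNA is poorly expressed. An equal marker only shows equal delivery, so check knockdown of its intended target, and run the same prep in plain HeLa.

I'd do these on one plate, read at 48 hours, with a let-7 family inhibitor at about 25 nM as a positive control. If knockdown is good and the inhibitor still derepresses, spare capacity is the likely answer. Transiently adding Exportin-5 and Ago2 separately to plain HeLa will then show which was limiting.

If you want clean silencing, this is good news, so keep the new line. If you're studying the competition itself, return to plain HeLa.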